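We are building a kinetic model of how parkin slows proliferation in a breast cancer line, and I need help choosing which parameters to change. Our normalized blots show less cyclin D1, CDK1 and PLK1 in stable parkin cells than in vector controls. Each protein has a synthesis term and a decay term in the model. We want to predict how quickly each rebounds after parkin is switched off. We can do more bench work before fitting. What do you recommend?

Most people would first make a catalytic-cysteine mutant and raise the decay term for every protein it fails to lower. However, altering Cys431 can disable parkin's transcriptional repression along with its ligase activity. You could assign a pure synthesis effect wholly to decay and get the dynamics wrong. Separate the activities by location before fitting.

1. Fuse a nuclear export signal (NES) to the N terminus of intact parkin. Establish this line alongside wild type (WT) and empty vector (EV).

2. Image and fractionate the cells, calculating nuclear/(nuclear + cytoplasmic) parkin. Look for a clear decrease, without expecting zero.

3. Measure fusion abundance and titrate WT to match. The fusion can be much scarcer, which would resemble lost function. Any target that still falls helps show it is active.

4. Calculate R = (EV − NES)/(EV − WT) from each target's normalized bands. Near zero, the reduction needs nuclear parkin, making synthesis the candidate term. Near or above one, a cytoplasmic mechanism suffices, making decay a candidate. Intermediate values may reflect both mechanisms or incomplete export.

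5. Quantify all three transcripts in every line. The separation has worked if repression seen with WT disappears with the fusion. Where only WT lowers the mRNA but both constructs lower the protein, let both terms vary.

6. Support synthesis assignments with promoter occupancy and a reporter lacking the binding site. Support decay assignments with co-immunoprecipitation followed by half-life measurements. For first-order decay, use k = ln(2)/half-life.

Do not enter R as the fraction of loss due to degradation. Concentrating parkin in the cytoplasm may strengthen degradation beyond what WT achieves.

This strategy has a narrow evidence base, so steps 5 and 6 are your validation in these cells. The tag may change ligase activity, and a target degraded inside the nucleus defeats the separation. If WT shortens a half-life despite an R near zero, keep the decay effect in your model.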